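How can a curve fit well and still rank two materials backwards? Plastic particles often absorb pollutants in a quick burst, then slowly. Force a single exponential through zero, and its rate constant swells to cover the burst, by a different amount for each plastic. The general point is that an adjustable number pays for whatever we wrongly nail down.

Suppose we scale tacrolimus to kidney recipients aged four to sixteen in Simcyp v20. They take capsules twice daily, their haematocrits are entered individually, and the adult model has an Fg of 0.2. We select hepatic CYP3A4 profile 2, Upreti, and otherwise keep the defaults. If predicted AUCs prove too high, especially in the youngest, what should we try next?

Notice that two processes shape one measurement, and we have considered only one. Tune that one, and it will cover for its neglected partner. Gut metabolism is our early burst, and liver maturation is our rate constant. With only a fifth of absorbed drug surviving the gut wall, too little enzyme there inflates exposure. We could discard a sound liver curve, or exaggerate it until it fits.

Unlike the burst, the gut's contribution cannot simply be read from early samples, so we must try alternatives. Version 20 gives Upreti no intestinal ontogeny, and gives profile 1, Salem, a maturing gut. Switching profiles therefore changes two organs.

Upreti in both organs can largely remove a twofold overprediction, but support is slim and other laboratories' results are mixed, so test it. Cross both liver profiles with maturing, flat and Upreti gut curves, keeping CYP3A5 ontogeny fixed. Regress predicted-to-observed ratios on age, and prefer low error with a slope near zero, checking troughs as well as AUC.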